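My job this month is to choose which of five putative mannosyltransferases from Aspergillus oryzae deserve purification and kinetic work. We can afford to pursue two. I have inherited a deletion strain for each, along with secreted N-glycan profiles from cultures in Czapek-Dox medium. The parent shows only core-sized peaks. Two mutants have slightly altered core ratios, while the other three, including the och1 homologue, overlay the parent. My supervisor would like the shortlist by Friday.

I cannot drop those three yet. The parent shows no extended glycans in this defined medium, so deleting an enzyme that builds them could look harmless. A. fumigatus makes detectable Och1-dependent glycans in Sabouraud broth but not in minimal medium, and my ranking could reflect a similar effect.

That precedent is narrow, so I will pilot our parent in several media, including Sabouraud, and inspect total secreted glycans well beyond Man9. Wherever extra peaks appear, I will regrow the mutants beside it, with Czapek-Dox in parallel. Each medium gets one shared batch and an uninoculated blank.

I also want constitutively complemented strains. I will credit a gene with a parental peak that is absent from its mutant and the blank and is restored by complementation, then confirm it by mass spectrometry and mannosidase digestion. Peaks seen only with constitutive expression would indicate a working enzyme that is probably uninduced, which is still worth purifying. If nothing differs, I will examine expression and redundancy.

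Friday's shortlist will be provisional, with those three marked as unresolved.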